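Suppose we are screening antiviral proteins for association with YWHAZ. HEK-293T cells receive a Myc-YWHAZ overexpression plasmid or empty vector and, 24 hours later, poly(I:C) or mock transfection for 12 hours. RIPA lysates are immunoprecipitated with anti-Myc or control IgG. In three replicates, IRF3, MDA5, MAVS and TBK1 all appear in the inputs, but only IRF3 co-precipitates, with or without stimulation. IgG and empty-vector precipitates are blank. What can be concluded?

The controls address the usual sources of a false band. The blank IgG precipitate argues against nonspecific sticking to beads or antibody, and the blank empty-vector precipitate shows that anti-Myc does not recover IRF3 without the bait. They also exclude antibody heavy chain, which runs near IRF3, as the source of the signal.

One concern is that the tag or overexpression creates the association. The short Myc epitope would have to form a binding site that retains IRF3 through RIPA lysis and washing, which is improbable. Excess YWHAZ could more plausibly increase the amount of complex recovered, but indiscriminate stickiness fits poorly with three other available proteins remaining behind. YWHAZ is also normally an abundant 14-3-3 adaptor, so binding a phosphoprotein such as IRF3 requires no unusual behaviour. Overexpression limits statements about how much complex exists at normal levels, without undermining the screening result.

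The negative results carry less weight. RIPA contains ionic detergents that can disrupt weak or transient complexes, so MDA5, MAVS or TBK1 could associate in cells and be lost during extraction. That is realistic, but it restricts only claims that they never bind, and does not explain away the IRF3 band.

The supported conclusion is that IRF3 reproducibly and specifically co-precipitates with Myc-YWHAZ in HEK-293T lysates, and that the association does not require poly(I:C) stimulation. No association with MDA5, MAVS or TBK1 was detected under these conditions. The experiment does not distinguish direct binding from a bridged complex or establish an effect on antiviral signalling. IRF3 is the candidate to pursue, with reciprocal co-immunoprecipitation of the endogenous proteins as the natural next step.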